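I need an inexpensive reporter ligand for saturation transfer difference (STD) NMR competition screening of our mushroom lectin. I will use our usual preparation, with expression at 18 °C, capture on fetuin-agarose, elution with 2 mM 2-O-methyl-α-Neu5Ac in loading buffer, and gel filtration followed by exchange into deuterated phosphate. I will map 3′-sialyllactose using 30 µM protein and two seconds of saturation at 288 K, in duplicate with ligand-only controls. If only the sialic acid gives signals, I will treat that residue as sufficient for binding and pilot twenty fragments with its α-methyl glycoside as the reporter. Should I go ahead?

The weak step could be going from "only the sialic acid gives signals" to "sialic acid is enough". STD reports closeness to protein protons, so the lactose could contribute affinity while receiving little saturation. On the map alone, I would risk choosing a reporter that barely binds. But my intended reporter is the very compound I elute with. It is added in loading buffer, so the sugar is essentially the only change between wash and elution, and 2 mM is unlikely to strip a buffered column through salt or pH effects. That is good independent evidence that it occupies the site that holds fetuin.

Could leftover eluent mislead me? It would be present in the protein sample and absent from the ligand-only control, and its signals would look like a sialic-acid-only epitope. However, gel filtration followed by buffer exchange should clear a small, rapidly dissociating sugar, and any substantial remainder would show its methoxy singlet in the reference spectrum. Direct irradiation of the ligand is already covered by my controls, while protein background should be broad enough to recognise.

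Two seconds of saturation will let relaxation differences and spin diffusion blur the relative intensities, probably flattering the N-acetyl group. That would matter for a quantitative map, but I only need a residue-level answer. The glycoside could also exchange too slowly for good STD, although that is improbable for a monosaccharide, and the first pilot spectrum would reveal it cheaply.

I will go ahead as planned and, if the signals are confined to sialic acid, pilot the twenty fragments with the α-methyl glycoside.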